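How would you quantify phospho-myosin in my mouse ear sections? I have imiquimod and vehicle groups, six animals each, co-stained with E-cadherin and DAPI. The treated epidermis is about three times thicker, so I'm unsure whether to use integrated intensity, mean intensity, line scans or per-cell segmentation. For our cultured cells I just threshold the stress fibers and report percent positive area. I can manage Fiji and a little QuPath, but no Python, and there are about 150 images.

I'd use background-subtracted mean intensity within the living epidermis. Integrated intensity would rise about threefold from thickness alone, and percent positive area depends too much on the threshold without distinct fibers.

In QuPath, train a pixel classifier on E-cadherin and DAPI only, using images from both groups, to outline the epidermis. Remove follicles, stratum corneum, folds and neutrophil abscesses, add phospho-myosin intensity measurements, and run it across the project with a script generated from the Workflow tab. Check every outline, since E-cadherin can weaken with inflammation. If the classifier struggles, brushing 150 outlines by hand takes about a day.

Measure basal and suprabasal layers separately too, using a band about 10 µm deep for the basal layer, because treatment changes their proportions and could shift the overall mean by itself. Use raw, unsaturated images taken at identical settings, and subtract the epidermal signal from no-primary controls. Don't normalize to E-cadherin or DAPI, as both can change.

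Average to one value per mouse, compare six against six with Welch's t-test, and report thickness separately. Code the filenames first, even though the thickness will give some away.

If your question is junctional recruitment, add line scans about five pixels wide across 20 to 30 junctions per mouse, chosen on E-cadherin alone. Per-cell segmentation is only worthwhile if you suspect a distinct subpopulation.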